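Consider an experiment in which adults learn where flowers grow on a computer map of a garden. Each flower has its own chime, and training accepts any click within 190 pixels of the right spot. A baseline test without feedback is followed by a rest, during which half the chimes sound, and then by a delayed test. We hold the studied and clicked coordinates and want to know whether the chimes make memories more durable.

Begin with what training produces. Nothing pushes an accepted click closer to the studied position s, so a person stores s + b, where b is a lasting offset vector. During the delay, the memory moves by another vector, d. Ignoring response noise, the two clicks are p1 = s + b and p2 = s + b + d.

A chime contains no coordinates. It presumably reactivates s + b, shrinking d while leaving b intact. We therefore want the length of d.

The conventional change in error instead gives |b + d| − |b|. For a small movement perpendicular to b, this is approximately |d|²/(2|b|), so a 20-pixel movement on a 100-pixel offset registers as about 2 pixels. Regression on baseline error cannot restore the missing direction. Subtracting the positions, however, cancels the offset: p2 − p1 = d. The procedure follows from this.

1. A guess does not estimate s + b, so exclude baseline errors more than two standard deviations above the person's mean. Match the remaining cued and uncued flowers on baseline error.

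2. Prespecify drift, |p2 − p1| = sqrt((x2 − x1)² + (y2 − y1)²), as primary, and error, |p2 − s|, as secondary.

3. Real clicks are noisy, so p1 helps only if its offset persists. Pool conditions and check that mean drift is below mean error for most people. Failing that, use error.

4. Compute each person's mean uncued drift minus mean cued drift, and test these values against zero. Positive values indicate stabilization.

5. Some delayed clicks will be wild. Fit a two-dimensional Gaussian around the reference point mixed with a uniform density of 1/screen area, pooling people if trials are scarce. Call a click remembered when the Gaussian is more probable, and compare conditions' rates using both p1 and s as references.

Report both scores, since a small d says nothing about b. Stricter training shrinks b and brings them together. The practical gain in sensitivity remains tentative, and checking it requires directly comparing the two cueing effects.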